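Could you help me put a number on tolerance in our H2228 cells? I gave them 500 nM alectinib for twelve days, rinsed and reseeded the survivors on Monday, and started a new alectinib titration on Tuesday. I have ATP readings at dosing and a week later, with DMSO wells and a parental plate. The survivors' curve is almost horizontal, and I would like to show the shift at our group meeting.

A quick percent-of-DMSO calculation could exaggerate tolerance, because ALK may still have been inhibited in Tuesday's DMSO wells. Adding drug would then change little. Repeat the handling and measure phospho-ALK over total ALK on days 0, 1, 3, 7 and 15 and at readout, beside parental and continuously treated cells. Titrate again at the first return to roughly parental levels, as tolerance wanes with delay. The size of any bias is unknown. For the meeting, add change from starting signal and label the curve "one day after washout, ALK recovery unverified".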